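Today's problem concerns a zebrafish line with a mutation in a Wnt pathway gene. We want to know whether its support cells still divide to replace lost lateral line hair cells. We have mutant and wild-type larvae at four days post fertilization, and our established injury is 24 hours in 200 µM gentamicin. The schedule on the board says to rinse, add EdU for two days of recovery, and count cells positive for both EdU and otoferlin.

The number that should catch your eye is 24 hours. Regeneration begins when hair cells start dying, and division peaks roughly 12 to 21 hours after acute injury. Many precursors have therefore probably copied their DNA before you rinse. Their daughters would be unlabeled, so even a wild type that regenerates well could show no more labeling than an undamaged fish.

So move the EdU forward. Put 500 µM into the gentamicin bath for the whole day, and give control siblings EdU alone. Fix some of each group at washout to count survivors. Chase the rest in plain medium for 48 hours, stain, and count double-positive cells in confocal stacks of matching neuromasts, averaging per larva. Final hair cell number minus the group's washout mean tells you independently how much grew back.

Before interpreting the mutant, confirm that damage raises labeling in wild types. Evidence for the failure of late labeling is thin and qualitative, and some division may continue after the rinse. You can check by labeling during exposure, afterward, and across both.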